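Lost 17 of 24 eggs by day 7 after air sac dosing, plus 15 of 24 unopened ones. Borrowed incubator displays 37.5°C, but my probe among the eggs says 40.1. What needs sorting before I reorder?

Sort the incubator first. A sustained 40.1°C is enough to kill early embryos, and similar losses in unopened eggs point away from your dosing.

Check your probe against a reference thermometer, or a clinical one in warm water. Then run the incubator with water-filled dummy eggs for 48 hours, logging at egg height in several positions. If it is evenly hot, adjust until you measure 37.5 to 37.8°C. If it has hot spots or swings, check the fan, vents and sensor placement, and borrow another if that fails. Confirm turning and about 50 to 55% humidity too.

Open the lost eggs, since no development would also suggest infertility or poor storage. Don't use the heat-stressed survivors for data, and take a dozen untreated eggs to day 7 before dosing again.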